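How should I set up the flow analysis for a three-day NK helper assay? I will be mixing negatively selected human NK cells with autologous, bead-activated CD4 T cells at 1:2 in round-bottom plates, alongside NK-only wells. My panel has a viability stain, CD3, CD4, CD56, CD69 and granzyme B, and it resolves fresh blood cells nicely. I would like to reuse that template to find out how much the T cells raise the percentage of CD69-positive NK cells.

Mark your NK cells with a tracking dye before they meet the T cells, and let that dye define them. A fresh-blood template discards CD3-positive events, but activated T cells can pass CD3 to NK cells, sometimes to over a third of them. By day three, most NK cells may also be CD4-dim. You would lose real NK cells only from mixed wells, probably the very ones that received help.

1. Verify NK purity, because stray T cells will be labelled too.
2. Incubate the NK cells in 5 µM CFSE for 10–15 minutes at room temperature, quench, and wash well. Use less if viability or spillover is troublesome, and leave FITC free of antibodies.
3. Seed NK-only and mixed wells from that batch. Add unlabelled T-only wells, plus unlabelled NK cells to reveal dye effects.
4. Break up conjugates at harvest with EDTA and pipetting, then apply your panel.
5. Select live singlets, then CFSE-positive cells, drawing the boundary between labelled and unlabelled populations. Use this denominator throughout. Confirm CD56, and retain CD3-positive and CD4-dim events.
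6. Examine the labelled CD3-positive events. Expect single-cell scatter, NK markers and far less CD4 than T cells carry. Full T cell brightness with wide pulses suggests conjugates. Your gate should be almost empty in T-only wells.
7. For each donor, report the fraction f of labelled NK cells your old template rejects. Its error is f × [P(retained) − P(excluded)], where P is each group's percentage of CD69-positive cells.

A moderate drop in granzyme B can occur in co-culture and need not mean bad gating. Do check that division has left the dye distinguishable from background.

The evidence covers few donors, transfer has been seen directly only for CD3, and the CD69 bias is an inference. Step 7 tells you how much it matters in your hands.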